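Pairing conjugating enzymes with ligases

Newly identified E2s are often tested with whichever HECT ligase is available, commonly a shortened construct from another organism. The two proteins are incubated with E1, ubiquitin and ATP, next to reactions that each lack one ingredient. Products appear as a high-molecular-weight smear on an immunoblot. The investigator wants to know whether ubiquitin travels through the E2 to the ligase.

Require two further results before calling the E2 active. First, it must form a thioester without ligase, seen as an 8.5 kDa shift that reducing agent abolishes. Second, the smear must disappear when an equal amount of folded E2, its catalytic cysteine changed to alanine, replaces the wild type. Omission is insufficient because an E2's mere presence can elicit chains from a shortened HECT ligase, although how commonly is unknown. If both forms give smears, transfer remains undecided. With omission controls alone, report only that conjugation requires the E2 preparation.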